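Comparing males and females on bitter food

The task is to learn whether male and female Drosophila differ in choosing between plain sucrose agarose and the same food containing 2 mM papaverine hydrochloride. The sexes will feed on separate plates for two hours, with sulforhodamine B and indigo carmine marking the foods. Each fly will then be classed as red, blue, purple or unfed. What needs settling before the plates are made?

**Background.** Each score comes from dye that a fly swallowed and that can still be seen at dissection. Indigo carmine appears to lose visibility over time when it is served in papaverine food. On the blue-papaverine half of a standard dye swap, purple flies could thus read as red, and blue flies as unfed. Either sex could seem to avoid food that it had eaten, even after both halves were averaged.

**Action.** Leave out the swap. For both sexes, color the papaverine food with sulforhodamine B (0.5 mg/mL) and the plain food with indigo carmine (0.25 mg/mL). Give each sex additional plates of red against blue sucrose to estimate its dye preference.

**Is this sure to work?** You can rely on it to give scorable flies, and it keeps the blue dye out of the papaverine food. It has not been established as more accurate than swapping. It also confounds dye with food, although that matters less for a difference between groups tested alike than for absolute avoidance. Test both sexes with the same pairing, and report each beside its own sucrose-only result.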